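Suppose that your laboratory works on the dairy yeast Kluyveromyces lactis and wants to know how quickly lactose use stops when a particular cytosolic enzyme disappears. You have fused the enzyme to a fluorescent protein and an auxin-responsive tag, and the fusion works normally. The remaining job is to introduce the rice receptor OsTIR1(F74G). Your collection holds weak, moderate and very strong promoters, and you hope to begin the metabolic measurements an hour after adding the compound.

Build the moderate and weak versions first, and let the amount of enzyme left at one hour decide between them. Many of you would pick the strongest promoter, but receptor only helps until it stops being limiting. In Saccharomyces cerevisiae, the moderate ADH1 promoter is already sufficient. The very strong TDH3 promoter can cause more loss before treatment and poorer clearance after it, perhaps because spare receptor binds target and ligase separately.

That knowledge rests on a few proteins in another species, so you must find the right level in yours. Start with 0.5 µM adamantyl-auxin on growing cells, and measure fluorescence, F, at 0, 15, 30, 60, 90 and 120 minutes. Also measure untagged cells, B, and tagged cells lacking receptor, N. Basal loss equals 1 − (F(0) − B)/(N − B), and the fraction left equals (F(t) − B)/(F(0) − B).

Keep the promoter that clears the enzyme best with acceptable basal loss. If you also build the strongest version, hold it to those same two tests.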